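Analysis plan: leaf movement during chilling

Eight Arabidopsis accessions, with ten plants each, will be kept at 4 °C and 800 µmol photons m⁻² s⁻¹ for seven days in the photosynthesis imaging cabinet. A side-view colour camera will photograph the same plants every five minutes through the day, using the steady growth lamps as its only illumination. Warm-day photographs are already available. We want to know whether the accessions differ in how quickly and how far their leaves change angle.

We considered whether observing the plants this often could alter their response. That risk arises in multi-day chlorophyll fluorescence work, where saturating pulses delivered more often than hourly can inhibit cold, brightly lit Arabidopsis, and long daytime dark intervals can add stress. Our photographs use only the growth lamps, with no flash or darkening. A plant receives the same treatment however many frames are taken, so we will retain five-minute sampling and analyse the full series.

For each plant, we will track the elevation of two mature leaves and subtract their warm-day angles at the matching time of day. We will average the two leaves, then extract the largest change and the time taken to reach half of it. Frames will be excluded only when a leaf is obscured or tracking fails.

Both outcomes will be compared among accessions by analysis of variance, with tray as a block and the plant as the unit of replication. We will report differences with 95% confidence intervals and interpret them as responses to the cabinet conditions.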